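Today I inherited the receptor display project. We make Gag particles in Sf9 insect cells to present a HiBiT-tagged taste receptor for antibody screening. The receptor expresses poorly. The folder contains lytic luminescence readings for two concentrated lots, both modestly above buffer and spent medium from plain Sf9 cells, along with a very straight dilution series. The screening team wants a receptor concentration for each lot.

I first need to know what these particles read without a tag. Untagged MMLV/VSV-G particles can light up this assay while buffer and conditioned medium stay dark. The cause is unproven, and I cannot assume the effect or its size carries over to insect cell material. Still, with so little receptor, it could explain everything in the folder. The straight dilution line is no reassurance, because particle background would dilute too.

I will request three independent lots expressing the untagged receptor, alongside fresh tagged material, all harvested and concentrated alike. A quantitative Gag blot will give me particle inputs without relying on HiBiT. Old and new lots will share one plate with buffer and standards, undiluted and diluted tenfold and a hundredfold.

With buffer removed and readings in the linear range, my specific signal is the tagged reading minus the untagged reading multiplied by the tagged-to-untagged Gag ratio. It must exceed three standard deviations of the equally scaled untagged lots before I assign a concentration. A narrow pass needs a receptor immunoblot. Anything lower goes to the team as undetected above particle background.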